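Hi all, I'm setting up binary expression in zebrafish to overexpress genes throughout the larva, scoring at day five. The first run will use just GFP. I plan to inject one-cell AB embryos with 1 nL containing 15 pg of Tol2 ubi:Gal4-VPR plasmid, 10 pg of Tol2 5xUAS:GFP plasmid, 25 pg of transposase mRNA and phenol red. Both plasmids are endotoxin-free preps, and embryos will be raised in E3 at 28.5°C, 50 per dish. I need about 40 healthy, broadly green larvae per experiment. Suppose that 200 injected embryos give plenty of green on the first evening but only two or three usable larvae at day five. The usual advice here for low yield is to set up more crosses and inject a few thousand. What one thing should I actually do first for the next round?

Two or three usable larvae from 200 is a yield of 1 to 1.5%, so obtaining 40 would take roughly 2,700 to 4,000 injections. That would be worthwhile only if the losses were unavoidable.

The injection itself looks ordinary. A 1 nL volume, 25 pg of total DNA and 25 pg of transposase mRNA are typical for Tol2, the preps are endotoxin-free, and 50 per dish at 28.5°C is normal husbandry. Plenty of early green shows that both plasmids arrive and work. Mosaicism and dilution of unintegrated DNA will reduce coverage by day five, especially as each cell needs both constructs, but adding DNA would also add toxicity. UAS silencing is mainly a concern with longer repeats and across generations, so it is a weaker explanation here.

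The driver dose is less reassuring. Too little Gal4 leaves cells dark, but once the UAS sites are saturated, more adds little GFP while continuing to tie up transcriptional machinery. VPR is an exceptionally strong activator, and ubi expresses it continuously in all tissues. At 15 pg, abundant early signal followed by few usable larvae suggests a dose above the optimum. The risk is that the most broadly expressing embryos become malformed or lose their green cells, in which case scaling up would select unusual survivors and confound later overexpression phenotypes.

Driver toxicity is the leading explanation, though confidence is only moderate without a breakdown of dead, deformed and dim larvae. Lowering the dose tests it directly, since health should improve if toxicity dominates, whereas coverage will simply worsen if mosaicism does.

The first step should be to titrate the Gal4-VPR plasmid downward, for example 15, 5, 1.5, 0.5 and 0 pg in sibling embryos with everything else fixed, scoring health and GFP coverage separately at day five.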